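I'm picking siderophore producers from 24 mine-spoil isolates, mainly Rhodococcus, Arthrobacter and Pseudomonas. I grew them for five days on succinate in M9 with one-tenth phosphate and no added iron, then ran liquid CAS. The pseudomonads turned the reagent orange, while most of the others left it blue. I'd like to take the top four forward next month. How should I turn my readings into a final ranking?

Hold on to the blue ones. So far you know who produces on succinate, which can draw almost nothing from a strain that excels on glucose. That is not established as a rule for any genus, so test all 24.

Regrow washed cells on succinate and, side by side, on 20 mM glucose. Include 5 mM benzoate if you have flasks. Succinate stays because glucose can hide producers too, including some pseudomonads.

Your reduced phosphate could also be costing a factor of two to three. Compare it with full strength, about 70 mM, on a handful of isolates, measuring biomass and final pH as well, since buffering changes. Adopt full strength if titers rise. To assay it, mix one part supernatant with four parts water, treat the medium blank identically, and verify that this blank behaves like water with CAS. Dilute strong samples further, and reserve low phosphate for signals that dilution erases.

Collect on days 3, 5 and 9. From stable 630 nm readings, take (blank − sample)/blank, read it against desferrioxamine B in matching diluted medium, and correct for dilution. Choose your four by the highest titer each reaches anywhere, allowing ties.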